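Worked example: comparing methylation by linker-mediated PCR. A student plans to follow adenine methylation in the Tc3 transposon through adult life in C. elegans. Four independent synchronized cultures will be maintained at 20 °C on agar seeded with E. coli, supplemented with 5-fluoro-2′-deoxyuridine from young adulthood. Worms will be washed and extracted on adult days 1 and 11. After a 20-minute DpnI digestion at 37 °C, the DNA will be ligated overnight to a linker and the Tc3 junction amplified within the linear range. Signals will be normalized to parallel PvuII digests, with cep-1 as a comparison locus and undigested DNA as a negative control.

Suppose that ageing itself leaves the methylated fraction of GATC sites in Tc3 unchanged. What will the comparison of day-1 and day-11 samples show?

Let's follow what makes a product. DpnI cuts methylated GATC, the linker joins the blunt end, and PCR detects that junction in Tc3. PvuII cuts regardless of adenine methylation, so its signal tracks the available, ligatable template. Our ratio should therefore follow the methylated fraction, even though old worms yield different amounts of DNA.

We should first consider the food. Ordinary E. coli DNA is heavily methylated at GATC, and old worms carry gut bacteria that washing won't remove. That DNA lacks Tc3, so it cannot supply our specific junction. It could compete for DpnI or linker, lowering the day-11 signal in a way PvuII would not fully correct. However, 100 ng of bacterial DNA gives roughly a picomole of ends, whereas such ligations usually contain tens of picomoles of linker, and the enzyme is normally in excess too. We would need heavy contamination or scant reagents for a large effect. Spiking day-1 DNA with E. coli DNA would check that margin.

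Next, older worms have had longer FUdR exposure and may yield more broken DNA. FUdR disrupts thymidylate synthesis and replication, but has no obvious route to adding adenine methyl groups at GATC. Random breaks would have to leave ligatable ends at almost exactly our junction to mimic the product, and these would also appear in the undigested control, provided we ligate it alongside the others. General template loss affects the PvuII reaction too.

We should therefore expect approximately equal normalized Tc3 signals on days 1 and 11, with a ratio near one and little or no product from undigested DNA. The cep-1 signal should also be steady if its own methylation is unchanged. Provided the Tc3 signal is above background and the reagents are in excess, the procedure should not create an age trend.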